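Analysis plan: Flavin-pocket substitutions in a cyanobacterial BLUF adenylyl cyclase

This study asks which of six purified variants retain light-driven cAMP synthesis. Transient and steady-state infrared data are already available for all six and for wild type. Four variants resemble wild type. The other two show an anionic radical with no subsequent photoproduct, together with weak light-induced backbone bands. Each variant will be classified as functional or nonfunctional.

Classification will rest on ATP titrations of every protein in darkness and continuous light, reporting kcat, KM, kcat/KM and absolute dark rates against wild type.

Agreement between the infrared datasets will not count as proof of inactivity. Pulses can miss low-yield activation that accumulates during steady illumination, while difference FTIR omits protein already active in darkness. Nearly normal efficiency is compatible with both observations.

We will also measure visible flavin red shifts under sustained light. Even small shifts will count as supporting clues, but their predictive value is little tested.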